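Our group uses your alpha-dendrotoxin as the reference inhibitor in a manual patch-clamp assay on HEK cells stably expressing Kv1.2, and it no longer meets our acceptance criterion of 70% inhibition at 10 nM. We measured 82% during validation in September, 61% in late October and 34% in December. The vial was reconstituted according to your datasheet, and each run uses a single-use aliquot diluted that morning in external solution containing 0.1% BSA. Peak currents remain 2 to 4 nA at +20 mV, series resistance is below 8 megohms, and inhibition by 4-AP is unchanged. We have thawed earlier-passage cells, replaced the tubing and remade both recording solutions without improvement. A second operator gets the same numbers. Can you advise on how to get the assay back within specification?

Your stored aliquots have most likely lost activity, so I would start a fresh vial. Dendrotoxin may lose potency within weeks, even when reconstituted as directed and frozen in single-use aliquots. Assuming simple binding, your results suggest roughly ninefold less active toxin than in September.

- Compare old and new stocks at 10 nM on the same day. About 80% inhibition with only the new stock confirms the cause.
- Limit adsorption and degradation by storing at 10 to 100 micromolar with 0.1% BSA in low-binding tubes at -80 °C. Avoid frost-free freezers. Date each stock and, as a precaution, replace or requalify it every four weeks until you have established a shelf life.
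- If both stocks fail, try fresh BSA and verify the cell line, since 4-AP also blocks toxin-insensitive Kv channels. Send us both lot numbers and your traces so we can investigate.

Keep the 10 nM criterion, and review runs since your last passing control.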